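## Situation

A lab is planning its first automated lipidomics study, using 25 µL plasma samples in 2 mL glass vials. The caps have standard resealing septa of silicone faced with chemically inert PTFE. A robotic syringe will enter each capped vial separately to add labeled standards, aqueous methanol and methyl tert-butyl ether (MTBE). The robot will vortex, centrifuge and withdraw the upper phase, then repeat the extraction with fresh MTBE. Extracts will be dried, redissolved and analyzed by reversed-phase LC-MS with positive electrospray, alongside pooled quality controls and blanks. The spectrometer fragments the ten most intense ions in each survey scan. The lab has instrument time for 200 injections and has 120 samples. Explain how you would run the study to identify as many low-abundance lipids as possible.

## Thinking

The figure we'll report is the number of lipids with a convincing fragment spectrum. To count, a lipid must be extracted, ionize, and then rank among the ten strongest ions at some moment. That last step depends on everything else in the vial, so identifications can collapse while recovery stays excellent.

Is extraction the weak point? Two rounds of MTBE should recover most classes well, and the labeled standards will show losses. Glass avoids most plasticizers. Abundant plasma lipids will certainly compete for fragmentation, but repeated injections can work past them, and we have eighty spare.

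What else gets into the extract? The cap is inert only while its PTFE face is intact, and the robot punctures it for every addition and withdrawal. We then vortex MTBE against the exposed silicone, twice. Ethers swell silicone and extract siloxane oligomers, which drying would concentrate. I know these ionize well in positive electrospray, giving series about 74 mass units apart, and they are greasy enough to elute among lipids. They could take many of the ten slots and suppress weak signals as well.

Would the controls save us? Blanks would let us delete those peaks afterward, but couldn't restore spectra that were never acquired. Pooled controls could look beautifully reproducible. An exclusion list would free some slots while leaving the suppression. The amount of leaching is uncertain, but I think the risk is substantial, and 25 µL samples leave little to redo.

So I'd keep solvent away from pierced silicone, using solid PTFE-lined caps that are removed for each liquid transfer, even if that requires manual help. Before committing samples, I'd spend about twelve injections comparing blanks and pooled plasma taken through the whole process with each closure, looking at siloxane series and identification counts.

With a clean process, I'd run the 120 samples in random order, allow roughly 35 injections for conditioning, quality controls and blanks, and keep about ten for reruns. The remaining twenty or so go to pooled extract, excluding previously fragmented ions each round so that the instrument reaches progressively rarer lipids.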